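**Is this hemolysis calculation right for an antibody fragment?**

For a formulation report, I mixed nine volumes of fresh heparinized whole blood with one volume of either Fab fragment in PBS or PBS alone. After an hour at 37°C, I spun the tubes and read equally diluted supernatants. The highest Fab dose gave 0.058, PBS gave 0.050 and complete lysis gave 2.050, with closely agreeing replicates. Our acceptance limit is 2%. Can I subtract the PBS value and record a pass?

**Best answer:** Yes, the vehicle tube is the right zero for this experiment.

A PBS baseline becomes questionable when cells have been washed and then incubated without protein. They can lyse under those conditions, and a test protein may shield them enough to disguise its own activity. Such assays need a matched inert protein, such as bovine serum albumin, as the negative control.

Your tubes are 90% whole blood. Both the vehicle and Fab samples already contain abundant plasma albumin, so the cells have the same protection in each. You have no need for an extra albumin control.

Apply the ordinary calculation:

Percent hemolysis = 100 × (sample − vehicle) / (complete lysis − vehicle)

Your readings give 100 × (0.058 − 0.050) / (2.050 − 0.050) = 0.4%, comfortably within the limit. Do the same for the lower doses and include the replicate spread. Record the pass with the concentration tested, stating that it applies to heparinized whole blood incubated for one hour at 37°C.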